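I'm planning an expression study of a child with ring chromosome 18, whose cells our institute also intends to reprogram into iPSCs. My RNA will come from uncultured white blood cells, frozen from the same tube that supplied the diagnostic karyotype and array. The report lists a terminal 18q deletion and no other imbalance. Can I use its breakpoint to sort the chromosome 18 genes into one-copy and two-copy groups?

Yes, you can. Borrowing a donor's breakpoint becomes unsafe in iPSCs carrying a ring, where new losses and gains can appear along that chromosome even though nearly every metaphase still shows the ring. Those future lines will each need an array on DNA from the harvest being studied.

Your RNA, however, comes from the very sample that was profiled, with no reprogramming or culture in between. The diagnostic array already describes your cells. Assign one copy to genes within the reported deletion and two to the rest, and proceed.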